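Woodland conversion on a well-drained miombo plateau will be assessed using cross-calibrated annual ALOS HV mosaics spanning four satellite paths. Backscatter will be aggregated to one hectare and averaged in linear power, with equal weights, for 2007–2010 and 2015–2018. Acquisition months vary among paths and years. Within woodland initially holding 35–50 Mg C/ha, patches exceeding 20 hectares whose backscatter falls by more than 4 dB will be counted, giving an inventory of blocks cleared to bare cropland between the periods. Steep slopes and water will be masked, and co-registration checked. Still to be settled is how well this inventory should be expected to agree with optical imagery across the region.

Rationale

Agreement depends on how the signal from clearing compares with everything else that moves L-band backscatter. Woodland holding 35–50 Mg C/ha returns strong HV scattering from branches and stems, whereas bare fields depolarize weakly. Complete removal should lower the return by roughly 6 dB or more, comfortably past the threshold. Saturation at higher biomass would obscure modest thinning, but does little to hide this contrast.

The radar also responds to water in soil and wood, so differing acquisition months could imprint path-shaped offsets that cross-calibration leaves behind. Over standing woodland on freely draining ground, however, these should be around 1–2 dB, and four-year averaging will reduce their irregular component. A false detection requires losing about 60 percent of the returned power. Seasonal inundation could produce swings that large, but is unlikely on this plateau. Wet, rough tillage could brighten a cleared field enough to conceal an occasional marginal block, though it would seldom restore a woodland-like HV return.

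Fire and leaf fall can transform miombo in optical images, yet both generally leave the woody framework that dominates at this wavelength. They should therefore generate few radar detections. Speckle and small positional errors are similarly unimportant once pixels are aggregated to hectares and required to form patches exceeding 20 hectares. That size rule excludes scattered smallholder plots, but these lie outside the stated inventory.

Averaging in linear power suppresses noise while also letting bright years dominate. A block felled in 2017 would retain enough woodland signal in the later mean to escape detection. Blocks cleared between the periods and kept open contribute four bright years followed by four dark ones, so the intended target is unaffected.

The inventory can thus be expected, with fairly high confidence, to agree closely with optical evidence of large, complete clearings over the same interval, across all four paths. Residual disagreement should concentrate at patch edges and near the area cutoff. The design should proceed as specified, without additional seasonal correction.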